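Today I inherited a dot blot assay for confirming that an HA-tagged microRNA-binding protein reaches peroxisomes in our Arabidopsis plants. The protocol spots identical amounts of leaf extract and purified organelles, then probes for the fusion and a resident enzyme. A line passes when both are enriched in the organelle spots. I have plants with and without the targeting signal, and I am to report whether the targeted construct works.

That rule could fail a working construct. HA-tagged carriers can deliver RNA efficiently yet barely register in peroxisomes, even with antibodies against the carrier, while staying abundant in leaf extract. Evidence is limited, so I will test ours by its known microRNA cargo. Across biological replicates, that RNA should reach peroxisomes only with the signal, given its presence in both leaf extracts and comparable marker recovery. I will spot more peroxisomal protein for the fusion than for the marker, titrating and reporting the amounts. If cargo arrives, a faint spot is acceptable.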